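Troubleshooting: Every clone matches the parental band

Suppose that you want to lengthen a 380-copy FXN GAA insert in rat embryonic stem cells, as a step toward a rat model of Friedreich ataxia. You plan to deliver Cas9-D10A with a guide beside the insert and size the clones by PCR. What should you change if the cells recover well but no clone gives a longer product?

Try wild-type Cas9 first, with one guide cutting 13 bp downstream. In mouse ES cells, nicks don't detectably expand a 400-copy FXN tract, whereas one cut adds about 100–240 repeats in a few percent of clones and leaves most unchanged.

The rat yield is unproven, and findings vary between labs, so check about 96 clones each after mock, cutting and same-guide nicking. Verify longer PCR products with long reads, and never count absent bands. Screen up to about 300 cut clones before dropping the guide.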